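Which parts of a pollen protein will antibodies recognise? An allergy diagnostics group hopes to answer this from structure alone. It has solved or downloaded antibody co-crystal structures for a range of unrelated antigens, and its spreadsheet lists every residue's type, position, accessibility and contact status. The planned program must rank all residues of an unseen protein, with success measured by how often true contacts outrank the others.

To become a contact, a residue essentially has to pass two gates. It must reach the outside, and an antibody must land there. For amino acid a, this gives approximately

P(contact | a) = P(exposed | a) × P(contact | exposed, a).

The first factor differs greatly between, say, isoleucine and lysine. The second varies less. Training on exposed residues estimates only the second, whereas ranking a whole protein calls for their product.

Bayes' rule shows that the log-odds of contact equal a constant plus L(a) = log[P(a | contact)/P(a | non-contact)]. Thus the denominator must cover every non-contact, however deeply buried. Estimate both distributions from training families, using a 4 Å contact limit and pseudocounts.

Because antibodies cover patches, add up L around each residue, weighting Cα distance d by 1 − 0.8d/k out to a tuned radius k near 22 Å.

One might expect measured accessibility to substitute for the first gate. In practice, it restores only part of what the summed composition supplies. Keep the full denominator, and treat exposure as a small refinement by tuning (1 − α) × sum + α × exposure.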